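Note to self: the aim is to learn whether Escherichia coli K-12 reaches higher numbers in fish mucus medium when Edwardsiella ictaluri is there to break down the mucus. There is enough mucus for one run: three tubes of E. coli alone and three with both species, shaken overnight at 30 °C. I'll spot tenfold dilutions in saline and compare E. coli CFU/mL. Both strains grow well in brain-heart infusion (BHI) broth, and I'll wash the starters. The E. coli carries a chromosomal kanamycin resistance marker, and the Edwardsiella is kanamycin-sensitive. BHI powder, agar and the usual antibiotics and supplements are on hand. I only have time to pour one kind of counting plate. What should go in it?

The number I need is E. coli CFU/mL, and half the tubes will also contain Edwardsiella, possibly in much greater numbers. Spots crowd colonies into a small area, so I want the partner to stay out of the count. With mucus for only one run, an ambiguous plate would be expensive.

Plain BHI agar is tempting because Edwardsiella ictaluri forms colonies slowly, and I might count both species by size and timing. But small E. coli colonies could be misassigned, and a dense Edwardsiella background would affect only the mixed tubes, exactly where I am looking for a difference. Counting the partner would be nice, but my comparison doesn't require it.

Kanamycin removes that ambiguity, provided it doesn't cost me E. coli. The marker is chromosomal, so appreciable loss during one unselected night is unlikely. Cells stressed by mucus might recover a little less well under selection, but they should already contain the resistance enzyme, and both groups will meet the same plates.

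Could Edwardsiella break through? The salts in BHI can weaken aminoglycosides somewhat, though a normal selective dose should still stop a sensitive strain. Spontaneous resistant mutants should be too rare to appear at the dilutions I will count. Protection by neighbouring E. coli also seems unlikely, since the enzyme modifies the drug inside the cell. Carried-over mucus will be heavily diluted, and BHI already supplies what K-12 needs, so I see no reason for supplements.

I'll pour BHI with 1.5% agar and 50 µg/mL kanamycin, added once the agar has cooled to about 55 °C, and use it for all six tubes. As my one check, I'll spot each washed starter on a spare plate from that batch when I inoculate, so that by morning I can see whether only E. coli grows. I am very confident that this is the right plate for the comparison.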